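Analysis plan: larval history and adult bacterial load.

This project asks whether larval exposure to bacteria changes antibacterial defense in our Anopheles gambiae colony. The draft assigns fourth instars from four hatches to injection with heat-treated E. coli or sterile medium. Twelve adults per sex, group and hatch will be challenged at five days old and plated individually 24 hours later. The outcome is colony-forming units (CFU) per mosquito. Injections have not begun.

The only larval stimulus in the draft is dead bacteria, yet its effect must cross metamorphosis. Such cells tend to leave adults resembling wounded controls, so a null result would say little about larval infection.

We therefore add live, tetracycline-sensitive laboratory E. coli as the primary arm, at about 34,000 CFU in 69 nL, verified by plating. We also add untreated larvae and larvae given undegradable 1 µm carboxylate-modified beads at 0.2% solids. A tetracycline-resistant challenge strain and tetracycline plates will keep larval bacteria out of the outcome.

Loads will be modeled by negative binomial regression on treatment, sex, their interaction and hatch. The primary contrast is live bacteria versus medium, where we anticipate a reduction of more than half. Secondary contrasts compare beads and heat-treated cells with medium. A benefit from beads alone among these two would favor a need for persistent stimulation, which remains a tentative explanation. If both beads and live cells fail, we will audit injection delivery first.

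Unchallenged adults will supply hemocyte counts and antibiotic-free platings. Elevated hemocytes or surviving larval bacteria will be reported as transstadial immune activation, since priming requires a return to rest.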